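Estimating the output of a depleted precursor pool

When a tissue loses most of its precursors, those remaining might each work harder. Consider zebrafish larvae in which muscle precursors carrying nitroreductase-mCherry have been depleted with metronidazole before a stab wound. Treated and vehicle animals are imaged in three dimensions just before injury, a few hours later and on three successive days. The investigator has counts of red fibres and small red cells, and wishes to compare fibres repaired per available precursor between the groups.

The ratio is meaningful only if its numerator represents fusion. After ablation, wounded fibres can become red within hours, apparently by admitting mCherry spilled from dying cells. Dividing even a few such fibres by a small number of survivors can create the appearance of compensation. Subtracting a control value will not help, since neither injury alone nor ablation alone produces this labelling.

Each fibre must therefore be assigned a history. Label present before injury is pre-existing. Label that arrives within hours, is confined to wounds in ablated animals and later fades indicates probable uptake. Lasting label acquired from about one to two days marks candidate repair, with the window set by comparable vehicle wounds.

For each larva, calculate:

Output = fibres gaining late, lasting label ÷ intact red mononucleate precursors before wounding.

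Omit fast-moving, debris-laden phagocytes from the denominator, and report all exclusions. The ratio is undefined where no precursors remain, and it says nothing about unlabelled survivors, which require an independent reporter. Because uptake has not been demonstrated directly, doubtful cases merit time-lapse confirmation of a cell merging with the fibre.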